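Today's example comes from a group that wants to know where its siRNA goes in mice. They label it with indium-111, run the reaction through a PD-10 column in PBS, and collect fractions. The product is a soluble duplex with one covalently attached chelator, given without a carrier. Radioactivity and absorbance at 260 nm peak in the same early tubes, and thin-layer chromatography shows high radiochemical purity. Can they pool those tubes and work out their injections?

These matching peaks arise because the labeled duplex passes around the resin's pores while small metal complexes enter them and lag behind. When siRNA is held in a particle by attraction to a polycation, this same passage into PBS can create micron-sized aggregates, and you would filter before calculating a dose. Here, however, the duplex has no carrier, so there are no such particles to clump. The group can proceed as usual. They pool the peak, measure its concentration and activity, and divide the required dose by that concentration, keeping their normal sterile practice.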